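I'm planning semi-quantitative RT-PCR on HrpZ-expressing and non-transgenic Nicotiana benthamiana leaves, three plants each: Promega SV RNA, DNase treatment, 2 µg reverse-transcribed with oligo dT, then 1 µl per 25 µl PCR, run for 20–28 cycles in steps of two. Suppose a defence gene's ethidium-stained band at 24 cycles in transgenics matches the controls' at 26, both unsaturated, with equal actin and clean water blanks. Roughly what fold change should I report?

I start from the transgenics reaching the same intensity two cycles earlier, which means more starting template by the per-cycle amplification factor squared. That relies on both reactions still growing exponentially. Unsaturated bands at 24 and 26 cycles make this plausible, and I can check it in the cycle series, provided actin was also compared before its plateau. A rough factor of 1.8 to 2 per cycle gives 3.2- to 4-fold.

I also wonder about genomic DNA, which water blanks cannot reveal. To distort the ratio, it would have to rival the cDNA. But the RNA is DNase-treated, and N. benthamiana has a large genome of about 3 Gb, so trace DNA supplies very few gene copies. Visible bands this early need roughly thousands. I would expect a no-RT control to be blank, and equal contamination would shrink the difference anyway.

I would report roughly fourfold higher transcript abundance in the HrpZ plants relative to actin, labelled as a semi-quantitative estimate that assumes near-doubling each cycle. The two-cycle spacing doesn't justify anything more precise.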